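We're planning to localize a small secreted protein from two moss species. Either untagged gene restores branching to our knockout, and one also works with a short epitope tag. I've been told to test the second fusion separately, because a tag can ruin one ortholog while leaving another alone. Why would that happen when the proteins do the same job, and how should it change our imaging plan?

The cause is unsettled. Orthologs might differ in how their termini pack, in surface charge or in processing. Alternatively, the seemingly tolerant one might shed its tag from some molecules, which then supply the activity while you image inactive protein.

The effect itself is real: the same tag at the same position can spare one ortholog and inactivate another, and the inactive fusion can still reach the native compartment. It is established in a pair of small secreted fungal proteins, so in moss assume that tolerance is unknown and budget for a fusion that fails outright.

Score branching in about three independent lines per fusion, beside the matching untagged complement, empty-vector knockout and wild type. Keep signal peptide, regulatory sequences and host constant. A functional fusion should branch like its untagged partner. If yours doesn't, compare their levels in the medium and address poor expression. With good secretion, try another tag or position first.

Then image the fusions that rescue beside untagged controls, and report the compartment on which they and the native protein agree in fractionation blots with compartment markers.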